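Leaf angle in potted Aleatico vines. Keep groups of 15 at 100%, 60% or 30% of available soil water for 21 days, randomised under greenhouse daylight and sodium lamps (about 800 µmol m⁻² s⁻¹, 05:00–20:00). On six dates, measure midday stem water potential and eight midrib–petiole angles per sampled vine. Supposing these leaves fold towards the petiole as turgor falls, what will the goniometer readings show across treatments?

The direction of the readings follows from the geometry. The angle enclosed between the midrib and petiole is large when the blade extends away from its stalk and shrinks as the blade folds towards it. Less soil water lowers stem water potential and leaf turgor, so the stated folding should close this angle. A goniometer zeroed along the petiole's extension would record the supplementary angle, which rises for the same movement, so the convention should be stated.

Lighting is a possible competing influence. Droughted vines close their stomata and use less absorbed light, so photoinhibition or light avoidance could contribute to leaf movement. However, 800 µmol m⁻² s⁻¹ is roughly 40% of full sunlight and near photosynthetic saturation for grapevine, a sun-adapted plant. Fifteen hours gives about 43 mol m⁻² per day, comparable to a summer day outdoors. Randomisation spreads that exposure across treatments. To overturn the prediction, light would have to open the angle in dry vines more than turgor loss closes it. Any avoidance response is more likely to add slightly to the folding.

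The size of the intermediate response is less certain. Stomatal closure and osmotic adjustment can preserve much of the turgor at 60% of available water, so the three groups need not be evenly spaced, and the wetter two may overlap on early dates.

The enclosed angle should remain largest and fairly steady at 100%, be somewhat smaller at 60%, and be clearly smallest at 30%. The groups should start alike, diverge as the pots dry, and tend to level off once the target water contents are maintained. Averaged over the eight leaves per vine, the angle should correlate positively with midday stem water potential, with smaller angles accompanying more negative values. The actual change in degrees has to come from the measurements.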